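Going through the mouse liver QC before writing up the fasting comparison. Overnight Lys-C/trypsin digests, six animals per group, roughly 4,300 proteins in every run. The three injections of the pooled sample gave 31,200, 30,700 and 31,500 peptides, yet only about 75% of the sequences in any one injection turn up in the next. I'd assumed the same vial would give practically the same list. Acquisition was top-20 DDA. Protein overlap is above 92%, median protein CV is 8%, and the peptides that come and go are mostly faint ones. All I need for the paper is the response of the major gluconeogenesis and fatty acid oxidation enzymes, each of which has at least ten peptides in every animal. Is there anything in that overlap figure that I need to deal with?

No, about 75% peptide overlap between repeat injections is normal for top-20 DDA on a liver digest, and you can go ahead with the write-up.

The vial contains far more peptides than the instrument has time to fragment. In each cycle it picks up to twenty of the strongest eligible precursors, and tiny differences in intensity and timing change which faint ones make the cut. A peptide missing from one list was usually still there, but wasn't selected or gave a spectrum just below the identification threshold.

Your other numbers are better measures of performance, and they are good: peptide counts agree within 3%, protein overlap exceeds 92%, and the median protein CV is 8%. With at least ten peptides in every animal, your enzymes are well covered, and a few faint peptides coming and going will have little effect on their estimates.

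For the paper, I would do the following:

1. Quantify from normalised MS1 protein intensities, such as MaxLFQ, which compares peptides shared between runs and so copes well with differing lists. Your target enzymes should need no protein-level imputation.
2. Compare log2 intensities using limma or Welch's t-test, with the six animals per group as the replicates and the pooled injections left out. Report fold changes, confidence intervals and Benjamini-Hochberg adjusted p-values.
3. Plot the individual animals for each enzyme, grouped by pathway, so readers can see both the size and the consistency of the fasting response.

Assuming the CV comes from the pooled injections, one sentence covers the QC: "Three injections of a pooled digest yielded 30,700 to 31,500 peptides each, with protein overlap above 92% and a median protein CV of 8%."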